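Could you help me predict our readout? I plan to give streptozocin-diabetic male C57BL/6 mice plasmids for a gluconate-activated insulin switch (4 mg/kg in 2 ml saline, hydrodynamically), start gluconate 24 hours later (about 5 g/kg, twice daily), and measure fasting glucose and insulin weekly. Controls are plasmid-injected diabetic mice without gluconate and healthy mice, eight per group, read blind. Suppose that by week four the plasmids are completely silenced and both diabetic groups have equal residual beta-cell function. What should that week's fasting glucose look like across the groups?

Let's start by crossing out the switch. With the plasmids completely silenced, gluconate has nothing to induce, and insulin made earlier clears within minutes. Earlier treatment might have spared some beta cells, but we have stipulated equal residual function. Both diabetic groups also had streptozocin and the hydrodynamic injection, so those effects should cancel between them.

What doesn't cancel is the gluconate dosing. Could such a close relative of glucose raise the reading itself? For a 25 g mouse, we are giving 125 mg per dose, or 250 mg daily. Some can enter the pentose phosphate pathway and contribute carbon to glucose, while some is excreted or fermented in the gut. Against that we put roughly 2 to 3 g of daily dietary carbohydrate. Even complete conversion would add only about a tenth, and the real contribution after several hours of fasting should be small. Nor should it fool the meter, since gluconate is already oxidised at the carbon that glucose oxidase and glucose dehydrogenase act on.

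We also have extra handling and, assuming the sodium salt, roughly 1 mmol of extra sodium daily. Stress or dehydration could nudge glucose up, but separating groups that are already severely hyperglycaemic would take a sustained shift of several mmol/L. That is unlikely with free access to water and no persistent diarrhoea, particularly if we bleed before the morning dose.

So at week four we expect both diabetic groups to be similarly hyperglycaemic, at very roughly 20 to 30 mmol/L depending on diabetes severity and fast length, against roughly 5 to 9 mmol/L in healthy mice. Insulin should be similarly low in both diabetic groups, and any early advantage in the gluconate group should have gone.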